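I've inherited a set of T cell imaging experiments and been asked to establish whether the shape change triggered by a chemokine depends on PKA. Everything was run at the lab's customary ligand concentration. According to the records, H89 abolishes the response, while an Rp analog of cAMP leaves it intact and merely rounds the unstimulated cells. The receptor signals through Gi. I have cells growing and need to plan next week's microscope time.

I should lower the chemokine dose first, holding the Rp concentration steady. My series must include a three- to fourfold reduction, and I'll work where vehicle cells still respond unmistakably. Coated and soluble ligand each need a separate series.

Dismissing H89 as nonspecific would be quicker, but could bury a real role for PKA. H89 occupies the ATP site, while the analog contends with cAMP. Its IC50 is approximately Ki × (1 + [cAMP]/Ka), with Ki its inhibition constant and Ka the cAMP level for half-maximal activation. The resting cells suggest that I have enough drug only while cAMP is low.

Their rounding also means every treatment needs its own no-ligand reference. I'll compute 4 × area/(π × major axis²) at around five minutes and compare the ligand-induced changes.

I can't assume that Gi sends cAMP down. CXCL12 sends it briefly up in CEM T cells, fast and at least partly through calcium. I'll therefore capture cAMP and PKA sensor images every ten seconds after soluble ligand, noting when deformation starts. A parallel dish gets 20 µM BAPTA-AM for 30 minutes to test calcium's part. If cAMP doesn't move, my explanation fails. Forskolin is no shortcut, because its large, lasting signal rounds T cells.

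Next I need an inhibitor that cAMP cannot outcompete. An hour in 20 µM cell-permeant Ht31 will unanchor type II PKA, and I'll run it at full ligand strength beside the inactive peptide.

I'll accept a PKA contribution only with early activation, Rp inhibition under weaker stimulation, and a matching Ht31 result. My report will give both doses, and until then the disagreement stays unresolved.

The basis here is thin, mostly drugs in one line, with competition inferred. I'll look directly for PKA activity surviving Rp at the customary dose. Should cells deform with PKA clearly shut down, I'll turn to whatever else H89 inhibits.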